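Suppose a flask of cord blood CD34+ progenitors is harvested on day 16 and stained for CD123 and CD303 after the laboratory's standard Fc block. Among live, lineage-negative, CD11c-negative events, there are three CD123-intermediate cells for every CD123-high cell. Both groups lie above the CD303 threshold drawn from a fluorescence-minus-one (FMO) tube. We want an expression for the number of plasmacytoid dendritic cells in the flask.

Adding both groups could overcount fourfold. Measured fluorescence equals background plus specific binding plus nonspecific binding, and an FMO measures only background. Intermediate cells can therefore pass through nonspecific binding alone, probably to CD64, despite standard blocking. The count then grows by (high + intermediate)/high, here (1 + 3)/1.

To suppress that third term, preincubate an aliquot with human IgG plus a commercial Fc blocker for 15 minutes, then stain without washing. Specific binding should remain. Because supporting evidence is narrow, compare against your original preparation. If only intermediate staining collapses, pDC number equals viable cells multiplied by the fraction that are gated CD123-high CD303-positive.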